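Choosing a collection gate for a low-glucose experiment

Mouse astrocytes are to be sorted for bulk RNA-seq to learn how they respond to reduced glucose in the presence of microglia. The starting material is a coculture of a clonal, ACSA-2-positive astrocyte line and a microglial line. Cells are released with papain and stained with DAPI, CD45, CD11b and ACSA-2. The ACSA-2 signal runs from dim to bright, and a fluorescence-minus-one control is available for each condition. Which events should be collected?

Start with how a library arises. If source i supplies n_i sorted events, each holding an average amount r_i of RNA, its share of the pool is

w_i = n_i r_i / Σ(n_j r_j).

A gene's measured abundance is approximately Σ(w_i x_i), where x_i is its relative abundance in that source. Widening a gate therefore adds foreign transcripts to the extent that it admits events carrying another cell type's RNA.

This happens in dissociated adult mouse brain. There, ACSA-2-intermediate events contribute neuronal and endothelial RNA despite viability, singlet, CD45, CD11b and O1 gating. Neuronal death does not force the neuronal term to zero, because fragments can count as events. Collecting only the high population makes both terms small.

Here the material consists of two cell lines. No neurons or vessels ever entered the dish, so n is zero for both sources, including their fragments. The only foreign term is microglial, and CD45 and CD11b address it directly. Dim cells remaining after that exclusion belong to the astrocyte line. Discarding them would reduce yield and might select for cell size or state.

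The ordinary positive gate follows:

1. Select cells on forward and side scatter, leaving out small debris.
2. Select singlets using pulse area and height.
3. Retain DAPI-negative events.
4. Exclude events positive for CD45 or CD11b, since microglia can bind antibodies through Fc receptors.
5. Set the ACSA-2 threshold at the upper edge of the fluorescence-minus-one control, using the same rule for each condition.
6. Collect everything above it, dim and bright together.
7. Rerun a small aliquot to check purity, and confirm that Ptprc and Itgam are low in the libraries.

Then compare glucose conditions by standard differential expression across independent cultures.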